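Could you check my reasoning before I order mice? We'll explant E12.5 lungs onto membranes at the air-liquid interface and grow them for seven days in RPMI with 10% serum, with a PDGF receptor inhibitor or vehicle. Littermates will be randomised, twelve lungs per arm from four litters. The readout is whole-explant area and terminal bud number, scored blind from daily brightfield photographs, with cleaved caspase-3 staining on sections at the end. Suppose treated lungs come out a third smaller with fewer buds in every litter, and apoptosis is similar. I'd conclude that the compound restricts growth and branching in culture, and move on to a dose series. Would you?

Lungs taken at E12.5 branch readily on membranes at an air-liquid interface, and both arms will share the same medium, serum and handling. Seven days in RPMI with serum will not reproduce development in the embryo, and explants may flatten or slow late in the week. That limits extrapolation, but the proposed conclusion concerns only what the compound does in culture, relative to vehicle.

Unequal starting material could matter, because a few hours of developmental age changes bud number appreciably. Randomising littermates spreads that variation across the arms, and the first photographs record each lung's starting size. A reduction of a third that recurs in all four litters would be hard to attribute to one unusual litter or to allocation. Blind scoring addresses the subjectivity of bud counts.

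Projected area could also mislead, since an explant can spread less without containing less tissue. However, fewer terminal buds provide a second line of evidence, and the daily series shows whether treated lungs add buds more slowly or lose ones already formed. It also allows comparison on earlier days if crowding makes the final counts difficult.

Toxicity is the next alternative. Similar cleaved caspase-3 staining argues against sustained excess apoptosis, although an endpoint stain cannot exclude an early wave or other forms of death. Gross deterioration would be visible in the photographs and sections, and the claim that growth is restricted does not depend on identifying the cellular cause. Likewise, PDGF receptor inhibitors often affect related kinases, and fewer buds might simply follow from reduced growth. Those possibilities would matter for a claim about PDGF signalling or a branching-specific mechanism, but the conclusion makes neither. Serum binding could lower the free drug concentration, which would weaken an effect without creating one.

The supposed result would thus support the statement as worded, and how the effect varies with concentration is the sensible next question. Order the mice, run the design as planned, and proceed to the dose series if that pattern appears.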